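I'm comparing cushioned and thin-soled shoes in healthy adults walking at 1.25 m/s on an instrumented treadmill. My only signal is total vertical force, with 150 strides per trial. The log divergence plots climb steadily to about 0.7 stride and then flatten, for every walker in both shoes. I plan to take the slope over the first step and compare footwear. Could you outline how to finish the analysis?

Curves like yours arise when nearly matching states from different gait cycles are followed forward in time. They separate rapidly, then level off as their distance approaches the overall spread of the signal.

A fixed window causes trouble when it covers different phases of the curves being compared. That happens across force-plate signals, where the rise lasts roughly 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral centre of pressure and longer for anteroposterior, regardless of what their periods suggest. You have one signal, with the same bend in both shoes, and your first step lies wholly before it. Go ahead as planned.

1. Confirm that both conditions had identical resampling and the same embedding procedure.
2. Fit mean log separation against time from 0 to 0.5 stride.
3. Subtract each person's cushioned slope from their thin-soled slope.
4. Report the mean difference per stride with its confidence interval, using a paired t-test if the differences look roughly normal.

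Belt speed was constant, so it needs no adjustment. State your window and embedding settings in the methods.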